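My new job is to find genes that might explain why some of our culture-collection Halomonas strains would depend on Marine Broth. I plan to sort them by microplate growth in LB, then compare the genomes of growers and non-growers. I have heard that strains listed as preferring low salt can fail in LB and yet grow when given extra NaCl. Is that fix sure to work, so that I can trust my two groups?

Most people would first copy each strain's recommended NaCl. I should expect a fifth to fail that way, mostly those listed at 5% or less. Raising NaCl alone to 8% rescues about three quarters of those low-salt failures, so the fix usually works but is no guarantee. Skipping it would have me hunting genes for nutrient requirements that don't exist.

I'll start at 8% total NaCl (80 g per litre) and fall back to 2%, together covering roughly 95% of strains. I'll call a remaining strain nutrient-dependent only when adding that nutrient restores growth.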